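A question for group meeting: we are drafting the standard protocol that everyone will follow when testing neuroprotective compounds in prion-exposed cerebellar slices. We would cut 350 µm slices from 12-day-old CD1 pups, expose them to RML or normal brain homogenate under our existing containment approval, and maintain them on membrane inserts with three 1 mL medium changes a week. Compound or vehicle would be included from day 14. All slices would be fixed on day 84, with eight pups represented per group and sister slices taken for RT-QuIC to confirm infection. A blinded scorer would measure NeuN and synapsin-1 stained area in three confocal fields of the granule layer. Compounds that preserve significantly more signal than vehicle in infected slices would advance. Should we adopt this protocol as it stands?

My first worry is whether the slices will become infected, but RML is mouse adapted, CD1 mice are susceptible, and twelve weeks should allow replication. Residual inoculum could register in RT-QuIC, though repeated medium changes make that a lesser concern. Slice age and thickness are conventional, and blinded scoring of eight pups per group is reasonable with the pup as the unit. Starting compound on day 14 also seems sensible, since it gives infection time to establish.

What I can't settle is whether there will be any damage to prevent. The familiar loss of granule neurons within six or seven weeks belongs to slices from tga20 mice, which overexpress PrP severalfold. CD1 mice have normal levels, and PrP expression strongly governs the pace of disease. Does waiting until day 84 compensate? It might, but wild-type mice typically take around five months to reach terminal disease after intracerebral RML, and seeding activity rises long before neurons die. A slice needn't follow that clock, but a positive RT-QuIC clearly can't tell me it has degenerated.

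The useful thing to settle is how late we must look before an absence of damage means anything. If slices do keep the animal's pace, adding a few weeks would still leave us short, and we might wrongly abandon the model. Our schedule therefore has to reach at least five months, provided the tissue lasts that long.

Neither the pace nor the survival of slices follows from first principles, and for both I depend on what has been found experimentally. Healthy CD1 cerebellar cultures can last 24 weeks. After RML exposure, neuronal and synaptic loss becomes measurable from around day 140, roughly two months after prion load has levelled off. Synapsin-1 gives no useful head start over NeuN. The evidence is narrow, so our own onset could differ somewhat.

We should not adopt day 84. I would draft the standard around day 168 and first run RML against normal homogenate with vehicle alone, fixing on days 84, 112, 140 and 168, with eight pups represented at each of the last two harvests. Compound testing should begin once that shows a prion-specific loss large enough to reveal partial rescue. A backup batch is worth preparing, because poor cultures can die midway.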